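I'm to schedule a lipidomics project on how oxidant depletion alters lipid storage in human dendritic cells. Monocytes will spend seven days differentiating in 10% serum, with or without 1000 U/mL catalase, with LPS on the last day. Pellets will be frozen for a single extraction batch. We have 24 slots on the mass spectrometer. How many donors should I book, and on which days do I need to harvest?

Twelve pairs would fill the slots, but that design takes it on trust that a week of mopping something up outside cells leaves less of it inside. Cells aren't passive containers. Under a sustained loss they can alter their own output, and the final state may be quite unlike the intended one.

With catalase doing the mopping, these cells take up 1.5 to 2 times as much LDL, so I may well see a lipid difference. I'd label it a consequence of depletion, possibly backwards, and have only frozen pellets left to check with. Although peroxide in the medium goes down by about a third, the intracellular oxidant signal tends to go up by about 60%, probably from greater production.

So the slots must accommodate a reversal test. I'll book six donors with four arms each: vehicle, catalase plus vehicle, MitoQ, and catalase plus MitoQ. Beforehand I need a pilot around 20 nM MitoQ, to find a dose that reduces the signal and keeps the cells healthy.

Pellets will be harvested on day seven. That day I'll also run Amplex UltraRed with peroxidase on each supernatant and CellROX on a live aliquot. Spare wells will get both assays on day one, since LDL uptake can change that early. If MitoQ cancels catalase's lipid changes, I'll report them as linked to increased intracellular oxidants.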